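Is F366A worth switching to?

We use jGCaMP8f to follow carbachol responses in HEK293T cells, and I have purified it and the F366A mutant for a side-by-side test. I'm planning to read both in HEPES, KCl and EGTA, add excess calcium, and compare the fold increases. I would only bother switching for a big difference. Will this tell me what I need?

Add 2 mM MgCl₂ to that buffer first. It brightens calcium-free jGCaMP8f, erasing about three quarters of its fold increase, while F366A loses much less. Your cells contain magnesium, so leaving it out could hide a difference worth having.

Match the proteins at 0.5–1 μM, hold pH 7.5 and 20°C, and divide saturated by calcium-free fluorescence. Treat that as a shortlist, because purified ranges don't predict responses in every cell type. If F366A looks promising, image it beside the parent and GCaMP6f with carbachol, and switch if it wins.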